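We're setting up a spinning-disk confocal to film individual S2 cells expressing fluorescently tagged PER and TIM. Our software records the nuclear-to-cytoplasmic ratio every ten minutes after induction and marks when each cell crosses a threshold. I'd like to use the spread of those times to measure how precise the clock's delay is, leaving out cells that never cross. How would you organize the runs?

Begin with paired chambers, co-transfecting constitutively expressed, full-length importin α1 in one and empty vector in the other. Entry needs this factor, and some sublines seem undersupplied, so even perfect movies might be timing a transport shortage. Count the cells that never cross, because incomplete entry is a clue. If importin makes crossings earlier or more common, report that import capacity contributes, and keep both conditions in later runs. Importin α1 apparently does not limit period in flies, so attribute the spread to the clock only after checking pacemaker neurons.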